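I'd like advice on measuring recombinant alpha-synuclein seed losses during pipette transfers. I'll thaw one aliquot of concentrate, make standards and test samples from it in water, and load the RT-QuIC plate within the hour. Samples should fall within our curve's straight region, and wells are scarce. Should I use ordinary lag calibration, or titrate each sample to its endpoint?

A thaw ahead of a timed assay makes me check whether standards and samples could acquire different activities. Fibrils frozen after dilution in water can seed markedly sooner, probably by fragmenting, especially when weak and more after five cycles than one. CSF dilutions show no obvious change, though CSF can itself help or hinder seeding, requiring spikes into several donors' fluid for even approximate comparisons.

None of your dilutions is ever frozen, and all share one diluent. Whatever happened to the concentrate happened to everything alike. Use lag calibration, which takes far fewer wells. Fit lag = a − b × log10(concentration), and read your samples directly from that line.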